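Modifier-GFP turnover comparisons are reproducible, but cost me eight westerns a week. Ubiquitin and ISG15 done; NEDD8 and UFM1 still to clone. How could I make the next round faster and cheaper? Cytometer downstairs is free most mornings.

Move the comparisons to the cytometer. Order NEDD8 and UFM1 as synthetic fragments and clone both in parallel. Match your existing junctions, but give NEDD8 a spacer of about eight residues, because non-cleavable NEDD8 directly on GFP's N-terminus leaves it nearly dark in mammalian cells. Cotransfecting mCherry gives you normalization without rebuilding anything.

Run all four plus GFP alone in triplicate in a 96-well plate. Stagger additions of 50 to 100 µg/mL cycloheximide so that the 0, 0.5, 1, 2 and 4 hour samples finish together, and include a chase with 10 µM MG132. Collect about 10,000 live, mCherry-positive cells per well and normalize background-subtracted median GFP to time zero. For longer chases, fix all samples and read them the next morning.

Check that ubiquitin and ISG15 reproduce your western results, and keep one blot per new construct, because flow can't distinguish the intact fusion from cleaved GFP. Include a sample given 10 µM TAK-243 for 3 hours. If the band rises but fluorescence barely moves, redesign the spacer or keep blotting that construct.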